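Electrospray is supposed to carry molecules intact into a mass spectrometer. With certain bacterial surfactants, however, it also produces weak ions one sugar heavier, probably by transferring sugar between molecules. These have the exact formula of a real relative, so the bacterium gets credit for something the instrument made.

Maleimide labelling has a comparable weakness. The dye is chosen for cysteine, but over long incubations it reacts with a protein's amines as well. Fluorescence shows that dye has attached, and only mapping the peptides shows where.

Both procedures allow an extra reaction whose product looks like a legitimate result. Users of our fragment analysis service should keep this in mind with requests such as the following.

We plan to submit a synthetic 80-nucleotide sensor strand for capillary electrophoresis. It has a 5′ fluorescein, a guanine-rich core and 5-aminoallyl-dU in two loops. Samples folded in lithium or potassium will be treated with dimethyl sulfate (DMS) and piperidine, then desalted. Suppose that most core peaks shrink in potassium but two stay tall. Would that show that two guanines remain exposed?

It would not yet. A peak reports a fragment's mobility without identifying the base that was cut, much as fluorescence says nothing about the attachment site. If the loop residues also cleave, their peaks could pass for exposed guanines, and you might reject a well-formed quadruplex.

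On gels of enzymatically made DNA, aminoallyl-dU gives bands with both DMS and formic acid after piperidine. The cause is unknown and the evidence is thin, but a synthetic strand probably behaves similarly, and changing instruments would not undo a cut.

Please include a formic acid ladder of your strand, a piperidine-only control, and a thymine version put through both reactions. A clean piperidine control alone won't settle the matter. If the two peaks match the modified positions and vanish with thymine, assign ladder peaks to A, G and aminoallyl-dU, assign DMS peaks to G and aminoallyl-dU, and exclude those two from protection scores.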